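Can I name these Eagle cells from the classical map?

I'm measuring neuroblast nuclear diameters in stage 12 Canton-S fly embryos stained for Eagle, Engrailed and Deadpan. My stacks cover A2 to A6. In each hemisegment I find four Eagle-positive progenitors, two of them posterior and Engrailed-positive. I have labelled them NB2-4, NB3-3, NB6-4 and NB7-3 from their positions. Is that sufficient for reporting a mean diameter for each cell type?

Yes, that is sufficient for these stacks.

Position becomes misleading when a hemisegment contains a fifth Eagle-positive neuroblast, provisionally named NB3-4. That happens in T1 to T3, where this Msh-positive cell takes the expected place of NB3-3, and you need Msh staining to recognise NB3-3 as its negative lateral neighbour. The extra cell also appears in A1 without Ubx, and through most of the abdomen without both Ubx and abd-A.

You imaged A2 to A6 in a wild-type strain, so that cell is absent and the classical four are the complete set. You have no need to restain.

Keep using Engrailed to pick out NB6-4 and NB7-3, with NB7-3 the more posterior. Of the other two, NB3-3 is at row three, column three, and NB2-4 is anterolateral to it. Measure each nucleus in a consistent way, average by cell type within each embryo, and then summarise across embryos. In your methods, give the stage and segments, and mention that your four include abdominal NB6-4, which is a glioblast.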